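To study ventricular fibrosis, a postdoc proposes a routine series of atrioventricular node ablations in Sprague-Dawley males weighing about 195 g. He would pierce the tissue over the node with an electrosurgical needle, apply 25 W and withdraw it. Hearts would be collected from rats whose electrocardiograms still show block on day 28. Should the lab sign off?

He should revise it first. In rats like his, the needle often adheres to the heart, and fatal hemorrhage follows. Have him touch a smoothly polished, blunt 0.8 mm electrode to the surface over the node, avoiding the aorta, and coagulate for 3 seconds at 25 W. Most will then reach day 28 with block.

The needle problem does not appear in every lab, so he should tally bleeding deaths and day-28 block in a small initial group. Sign off on the series once that group shows few bleeds and mostly lasting block.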